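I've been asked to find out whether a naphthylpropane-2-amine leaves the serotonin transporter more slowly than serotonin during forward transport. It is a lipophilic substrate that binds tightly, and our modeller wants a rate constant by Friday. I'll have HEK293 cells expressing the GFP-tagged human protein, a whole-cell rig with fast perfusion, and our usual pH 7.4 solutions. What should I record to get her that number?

Most people would apply the compound, wash with buffer and fit the tail. But these amines rebind during washout, so I could get a beautiful slow exponential that isn't an off-rate. Tight binding wouldn't validate it, and neither would slow peak recovery with high internal sodium.

Labs don't all get the same results here, so I'll begin by checking our rig. At pH 7.4, I'll apply the amine and serotonin, each near saturation and tenfold higher, washing first into buffer and then into saturating blocker. I'm looking for less current at the higher concentration, a rebound on washing, and a tail that blocker removes.

If I see a downturn or rebound, I'll try a pH 5.5 bath, swapping 10 mM HEPES for 10 mM MES and leaving the pipette at pH 7.2. Acid gives this class larger currents and saturating curves, probably because less neutral amine enters the cell. Some rebound can remain, and Km can roughly double. I'll run serotonin in both baths and keep the acid only if it helps and serotonin's response is preserved.

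Rebinding still happens in acid, so the next step is the one I can't skip. With high potassium inside, I'll go straight from about 1.5 µM amine into 100 µM cocaine at pH 5.5, exchanging within 100 ms. Cocaine occupies transporters as they become available, which stops the amine from binding again. Serotonin gets identical treatment. I'll fit each decay to I(t) = A exp(−kt) + C, then repeat at 15 µM amine, where it can stay somewhat slower.

If a tail persists, I'll reduce the concentration, check the pH and confirm that block is fast before proposing slow release or a slow conformational step. If the rate matches serotonin's, I'll send it to her with the ionic conditions and tell her to use it only as a lower limit on the inward-facing off-rate.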